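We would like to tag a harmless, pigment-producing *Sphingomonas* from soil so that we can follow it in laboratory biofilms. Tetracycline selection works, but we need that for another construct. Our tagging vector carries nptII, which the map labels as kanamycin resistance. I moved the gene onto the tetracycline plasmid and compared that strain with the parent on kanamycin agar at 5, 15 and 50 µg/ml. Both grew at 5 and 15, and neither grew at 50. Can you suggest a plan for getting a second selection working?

Keep nptII in the running for now. You have tested three doses of one drug on agar, and a gene that fails that test may still select with a related drug, in broth, or between your doses.

1. Make sure nptII has a promoter that is strong in your isolate. Keep maintaining the plasmid with tetracycline, so that plasmid loss does not masquerade as sensitivity.

2. List the other drugs the enzyme inactivates. For nptII these include neomycin, paromomycin and G418. Testing them alongside kanamycin is the most important addition, because the label on the map names only one substrate.

3. Titrate each separately, since doses do not carry over between relatives. Begin with 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, and extend upward if the parent still grows. Put the parent and marked strain on opposite halves of every plate, including a drug-free one.

4. Note the lowest concentration that fully stops the parent and the highest that supports the marked strain. Selection is possible between them, and that range may be less than twofold wide. When both stop at the same step, subdivide the interval beneath it. For kanamycin, that means your gap between 15 and 50.

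5. Repeat the series in broth, even for drugs that failed on plates. You may end up isolating colonies with one drug and maintaining cultures with another.

6. Test any promising dose on freshly transformed cells beside a no-DNA control, and confirm the plasmid by colony PCR. Heavy patches can survive doses that single cells cannot.

7. Record a verdict for every drug and medium, writing "untested" where that applies. If nothing works, try another kanamycin resistance gene, because genes against the same drug can behave differently in one host.

I cannot predict which combination, if any, will suit your isolate. Once one gives clean selection under the conditions you need, you can stop screening.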